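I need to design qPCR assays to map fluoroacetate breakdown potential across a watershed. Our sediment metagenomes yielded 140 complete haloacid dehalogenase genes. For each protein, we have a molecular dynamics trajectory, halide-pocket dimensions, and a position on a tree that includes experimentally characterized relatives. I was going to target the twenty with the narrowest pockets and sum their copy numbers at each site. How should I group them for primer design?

Establish which genes encode defluorinators before designing primers, or your map may largely count enzymes that only dechlorinate. Narrow pockets do not reliably identify the activity, and clade-wide primers would mix both kinds. Part of the specificity comes from outside the active site, notably the protein's C-terminal end.

First, gather relatives with measured positive or negative defluorination and align their entire sequences with yours, guided by structure. One-hot encode every column that varies and train a random forest of 1,000 trees. Test it with whole clusters left out, against a nearest-homolog baseline. Should neither predict well, sample broadly across clusters.

Next, express a diverse set scoring above about 0.8, plus a few scoring lower. Screen on fluoroacetate with chloroacetate as an activity control, and verify hits with purified enzyme and ion chromatography. The classifier has too little validation for its scores alone to define your targets.

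Finally, design primers for confirmed genes, checking that they exclude inactive relatives. Report the totals as the abundance of those genes, since other enzyme families also degrade fluoroacetate.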